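An animal physiologist would naturally assume that pig gut contents are as viscous after thawing as before freezing. Yet the thickening due to β-glucan, a cereal fibre, can be missed entirely in thawed samples, probably because the polymer clumps. More generally, a customary temperature step can erase a property while sparing the material that carried it.

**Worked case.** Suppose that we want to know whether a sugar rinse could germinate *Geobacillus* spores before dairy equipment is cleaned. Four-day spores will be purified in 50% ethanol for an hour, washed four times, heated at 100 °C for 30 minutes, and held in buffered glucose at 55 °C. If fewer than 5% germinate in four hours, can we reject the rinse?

These spores also meet an extreme temperature before measurement, so a sensitive function could vanish unnoticed. Heating corresponds to freezing, and the sugar response to viscosity. A false negative would cost us a possibly useful rinse.

The analogy cannot supply the deciding fact. Either ethanol or heat activates these spores, but ethanol followed by heat essentially abolishes sugar-triggered germination, despite intervening washes. Nor can we copy the physiologist's preference for untreated samples, since spores that are merely water-washed are unresponsive.

Before judging the rinse, repeat with one activation. Use either ethanol and four water washes without heating, or water washes followed by 100 °C for 30 minutes and cooling on ice.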